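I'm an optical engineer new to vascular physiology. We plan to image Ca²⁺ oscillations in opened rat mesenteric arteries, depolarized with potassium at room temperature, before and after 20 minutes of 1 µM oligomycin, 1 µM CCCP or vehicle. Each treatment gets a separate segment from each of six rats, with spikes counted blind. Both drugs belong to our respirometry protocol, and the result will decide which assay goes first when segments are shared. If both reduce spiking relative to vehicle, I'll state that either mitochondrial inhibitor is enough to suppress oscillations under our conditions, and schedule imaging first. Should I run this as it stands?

I'd start with what the artery does during those twenty minutes without any drug. Depolarized muscle keeps admitting calcium and consuming ATP, and its oscillations may run down while the indicator bleaches or is pumped out. Your vehicle segments experience the same interval, however, so comparing changes from baseline against vehicle accounts for that. Contraction can move cells through the focal plane, but an opened, secured preparation limits this, and you would see it in the recordings.

Next I wonder whether the two drugs mean the same thing. Oligomycin blocks ATP synthase and usually preserves or raises the mitochondrial membrane potential. CCCP dissipates that potential, which impairs mitochondrial calcium uptake and can make the synthase run backwards and consume ATP. The tissue may also respond to either by producing more lactate and acid. Those differences would matter if you claimed a shared mechanism, but you only propose to say that each compound suppresses oscillations under your conditions.

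Could the effect be indirect? Metabolic stress can open ATP-sensitive potassium channels, although raised external potassium limits the resulting hyperpolarization. The endothelium could also change what it releases onto the muscle. Even so, either route would still be suppression caused by the drug. Room temperature likewise limits how far the result generalizes, which your wording already acknowledges.

Finally, separate segments mean that neither drug acts on tissue already exposed to the other, so each is tested for sufficiency on its own. Every rat contributes all three treatments, giving six matched comparisons, and the counting is blind. The scheduling decision also follows sensibly, because oligomycin washes out poorly and you couldn't count on a segment recovering after respirometry.

Yes, I'd run it as it stands, and I'm fairly confident the design answers your question. If both drugs reduce spiking relative to vehicle, your statement is justified and imaging should go first.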